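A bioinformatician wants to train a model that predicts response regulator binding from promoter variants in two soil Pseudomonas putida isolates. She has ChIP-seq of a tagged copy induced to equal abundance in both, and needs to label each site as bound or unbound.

Peaks arise from two protein pools, phosphorylated, fT, and unphosphorylated, (1 − f)T, where T is abundance. Equalizing T leaves f free to differ about fivefold. Since the pools may favor different sites, either isolate can acquire misleading "unbound" labels, and peak counts cannot reveal f.

Hence measure f by Phos-tag as shifted/(shifted + unshifted), and vary T by repeating ChIP-seq in both isolates at low and fourfold higher induction. Label sites bound at either dose, then compare individual enrichments against f, separating promoters from other sites. This reasoning has mixed experimental support, so test labels in a kinase mutant.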